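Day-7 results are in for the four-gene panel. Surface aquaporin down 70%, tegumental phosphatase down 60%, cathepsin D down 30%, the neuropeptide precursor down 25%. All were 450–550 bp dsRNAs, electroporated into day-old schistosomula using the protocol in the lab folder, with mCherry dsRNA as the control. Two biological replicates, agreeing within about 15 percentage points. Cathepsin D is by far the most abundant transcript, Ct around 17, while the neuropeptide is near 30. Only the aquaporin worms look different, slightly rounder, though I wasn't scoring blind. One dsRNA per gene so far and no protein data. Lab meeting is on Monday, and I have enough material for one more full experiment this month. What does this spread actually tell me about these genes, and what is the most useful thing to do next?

The spread may mostly reflect delivery, and says very little about what the genes do. Check whether the folder protocol washes the worms or changes the medium soon after the pulse. In very young schistosomula, a pulse alone tends to reach the tegument best, while gut genes seem to need continued soaking, probably because the dsRNA is swallowed. That fits your pattern, but it may not hold in every lab or in day-old worms, and with one dsRNA each you can't separate tissue from reagent effects.

I'd treat 60 to 70% as real and 25 to 30% as unproven, given your replicate variation. The neuropeptide measurement is noisy at Ct 30, and neurons may be harder to reach. Cathepsin D usually silences well despite its abundance, so suspect the fragment if the dsRNA already stays in. Normal appearance means little with such weak knockdown.

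Use the remaining experiment to compare your current protocol with soaking alone at 30 µg/ml throughout, each with an mCherry control. Also soak with a second, non-overlapping dsRNA per gene. Sample at days 3 and 7 to catch any rebound. Improvement with the original points to exposure, while improvement with only the new one points to the fragment. If material is tight, prioritise aquaporin and cathepsin D.

Before Monday, check that your qPCR primers lie outside the dsRNA, since carryover can mask knockdown, and have someone code any existing images for blind length and width measurements. Present the rounding as a lead, which becomes convincing if both aquaporin dsRNAs reproduce it.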